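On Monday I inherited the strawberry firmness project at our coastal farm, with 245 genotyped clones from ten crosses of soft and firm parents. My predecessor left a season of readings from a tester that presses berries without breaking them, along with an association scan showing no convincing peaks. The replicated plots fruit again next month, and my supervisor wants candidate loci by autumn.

Before blaming population size, I should question the phenotype. Pressing intact berries may blur skin, flesh, size and turgor, hiding genetic differences that trained fingers can detect. This harvest, I will train our pickers together to give two nine-point scores after the tester reading, rubbing for skin strength and squeezing gently for flesh firmness. Adjusted for assessor and date, these become my two primary traits. Their advantage is not widely confirmed, so I will check heritability and cross-validated prediction in these clones. The tester takes over only if it keeps pace on both.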